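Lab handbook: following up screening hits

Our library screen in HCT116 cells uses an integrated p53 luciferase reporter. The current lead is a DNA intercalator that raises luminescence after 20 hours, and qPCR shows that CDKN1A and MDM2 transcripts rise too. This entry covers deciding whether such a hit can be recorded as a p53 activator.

1. **Repeat both assays in matched wild-type and p53-knockout cells.** Intercalators that evict histones can induce reporters and endogenous targets without p53, so agreement between them cannot settle the question.
2. Pool knockout clones to limit clonal effects. Confirm protein loss after treatment, because basal p53 is scarce.
3. Include etoposide, which damages DNA without evicting histones and should activate only the wild-type reporter. CBL0137 damages chromatin and should activate both.
4. Space doses closely, because responses can peak within a threefold range.
5. Normalize to cell number, confirm that readings exceed background, and report treated/vehicle and treated minus vehicle. Knockout can lower the baseline hundreds of times, so equal ratios can conceal unequal output.
6. Record p53 dependence if knockout abolishes induction. Persistence shows an independent component, although p53 may still contribute. Follow it up by measuring histone loss from chromatin alongside γH2AX.

The evidence covers few cell lines and results differ between labs, so check how the controls behave in our cells. Until then, record "p53 dependence untested."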